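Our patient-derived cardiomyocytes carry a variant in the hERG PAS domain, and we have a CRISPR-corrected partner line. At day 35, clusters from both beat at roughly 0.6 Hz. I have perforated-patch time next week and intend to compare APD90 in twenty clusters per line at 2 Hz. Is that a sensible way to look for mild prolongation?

Pacing alone could hide it, probably because stimuli arrive before late-diastolic voltage differences develop. First record 1–2 minutes of free beating without holding current. Compare APD90, take-off potential (the voltage just before the upstroke) and upstroke velocity over at least ten stable beats. If the longer-APD line beats more slowly, compare at overlapping cycle lengths.

Then pace at 1 Hz, and lower if possible, reporting capture. At 2 Hz you risk losing precisely the long-APD clusters you are seeking. Prespecify both APD90 comparisons and correct for two tests, since the extent of masking is unpredictable.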